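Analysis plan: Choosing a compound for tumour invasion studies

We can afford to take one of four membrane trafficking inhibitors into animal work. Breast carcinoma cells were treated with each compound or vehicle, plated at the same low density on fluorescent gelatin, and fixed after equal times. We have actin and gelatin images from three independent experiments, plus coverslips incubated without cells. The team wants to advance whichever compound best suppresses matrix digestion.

The ranking will treat digestion beneath cells and away from them as separate outcomes. A trafficking inhibitor could sharply reduce the release of protease-bearing vesicles while barely affecting digestion underneath. Under-cell scoring would discard that compound, and total digestion per cell would understate its effect.

A blinded scorer will assign each dark spot to the inside or outside of a filled actin mask. For every compound, we will calculate:

- Degrading cells (%) = 100 × cells with underlying spots ÷ all cells.
- Local activity = underlying spots ÷ degrading cells.
- Distant activity = outside spots ÷ cell-free area.

Each will be compared with vehicle across experiments. If distant activity never exceeds the unseeded coverslips, the first two will decide the ranking.

A compound that slows cells could also reduce distant spots by leaving fewer footprints. We will therefore track treated and vehicle cells on the same gelatin every 10 minutes for 16 hours. Before advancing a compound as a secretion blocker, we will also require reduced protease in serum-free conditioned medium, loaded by cell count.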